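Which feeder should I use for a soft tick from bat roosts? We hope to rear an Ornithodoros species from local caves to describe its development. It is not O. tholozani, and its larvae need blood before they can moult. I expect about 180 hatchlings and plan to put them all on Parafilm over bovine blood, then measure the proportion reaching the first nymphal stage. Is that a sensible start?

I wouldn't commit the whole hatch to Parafilm. In O. tholozani, rearing experience is that larvae feed poorly through membranes, yet they engorge and moult after lying in blood overnight, with average mortality under 10%. Even there, immersion is workable without being proven better. For your species, it is a reason to check before choosing.

Divide one batch among immersion, intact Parafilm and perforated Parafilm. For immersion, use five larvae per 1.5 mL conical tube in 100 µL of heparinized bovine blood, at most a week old and PCR-negative for Borrelia. Run all three groups with the same blood, at 35°C, for the same overnight period, so that those conditions cannot explain a difference. Wash the immersed larvae three times in phosphate-buffered saline, dry them on tissue, and hold engorged larvae from every group individually under identical conditions.

For each group, divide the nymphs obtained by the larvae you started with. Survival alone would flatter a method that leaves larvae alive but hungry. Adopt the method with the highest yield, taking the easiest in a tie.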